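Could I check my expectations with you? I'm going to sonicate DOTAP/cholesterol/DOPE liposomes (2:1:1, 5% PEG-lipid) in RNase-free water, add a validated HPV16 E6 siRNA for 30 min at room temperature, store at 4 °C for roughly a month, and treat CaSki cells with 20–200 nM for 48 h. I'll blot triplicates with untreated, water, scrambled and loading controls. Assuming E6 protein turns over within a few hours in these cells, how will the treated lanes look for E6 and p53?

If the blot showed no response despite clean controls, the likeliest hidden step would be delivery after storage, since none of the controls demonstrates siRNA uptake. The complexes could have aggregated or released their cargo. However, DOTAP is permanently charged and binds siRNA strongly in water, while charge repulsion and PEG oppose aggregation. Duplex RNA is also stable when cold and free of RNase. With excess cationic lipid, potency would need to fall roughly tenfold or more to erase the response across this dose range. A month is more likely to cause a modest loss.

Cationic lipid stress could instead raise p53 independently of E6, especially at the top dose. Scrambled siRNA in matched liposomes would reveal this, so it is unlikely to mislead.

With turnover taking a few hours, 48 h allows existing E6 to clear. CaSki cells retain wild-type p53, which accumulates once E6 stops directing its degradation through E6AP.

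The treated lanes should therefore show weaker E6 and stronger p53 than the untreated, water and scrambled lanes, with steady loading controls. Both changes should broadly increase with dose and may plateau. Some residual E6 is likely, and its band may be faint even in controls.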